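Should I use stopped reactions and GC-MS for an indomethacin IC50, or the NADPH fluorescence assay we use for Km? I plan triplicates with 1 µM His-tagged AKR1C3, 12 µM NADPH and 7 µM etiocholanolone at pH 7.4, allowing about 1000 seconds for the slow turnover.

Your inhibitor will share a well with the molecule whose glow reports the rate. Any treatment that reaches the reporter can change the reading independently of the process. Anti-androgens, for instance, can raise a viability dye's signal in prostate cancer cultures that have gained no cells.

Here, indomethacin dims NADPH while shrinking an already shallow slope. Enzyme-free blanks can even fade faster than the reactions, so subtraction yields activities below zero or far above 100%. A good Km is no protection, and recalibrating at each dose cannot turn a negative rate positive.

Choose GC-MS. Check that product formation is linear over your interval, stop with 200 µL cold acetonitrile, and add methyltestosterone as internal standard. Extract, derivatise and quantify the diol product against authentic standards, then fit activity relative to solvent-matched controls.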